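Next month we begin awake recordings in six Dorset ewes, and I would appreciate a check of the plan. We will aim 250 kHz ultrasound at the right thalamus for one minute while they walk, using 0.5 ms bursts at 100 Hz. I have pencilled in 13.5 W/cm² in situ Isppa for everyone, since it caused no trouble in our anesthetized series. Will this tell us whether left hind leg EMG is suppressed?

Replace the single intensity with one found for each ewe. An anesthetized sheep cannot show you what she will put up with awake, and at 13.5 W/cm² most of yours may jerk or shake their heads. This can happen even though your 5% duty cycle keeps the temporal average below 0.7 W/cm². It does not necessarily mean pain, but it would contaminate the EMG.

Add a preliminary session in which each animal gets about ten seconds of your pulsing. After any reaction, decrease the output and try again, stopping once she carries on undisturbed. Many should settle at 25–40% of your planned value, up to roughly 5 W/cm², and one might need much less. That range is only loosely established, so test all six.

Carry each recorded dose into her off-target control, shuffle the order of target, off-target and no-ultrasound runs, and screen the video for stray movements. Compare rectified EMG with baseline in 30-second windows. Thalamic suppression should appear as a left-sided fall of a few percent, absent in controls, that clears within about two minutes.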